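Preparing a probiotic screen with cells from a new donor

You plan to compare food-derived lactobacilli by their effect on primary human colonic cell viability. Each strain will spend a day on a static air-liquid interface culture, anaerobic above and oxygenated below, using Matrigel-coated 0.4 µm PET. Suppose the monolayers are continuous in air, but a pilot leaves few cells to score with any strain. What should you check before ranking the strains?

Check the support before blaming the bacteria. Primary colonic monolayers on this membrane look normal in air, develop damaged patches under anaerobic gas, and mostly die or detach after a day with even Lactobacillus rhamnosus GG. They remain intact for that day on 8 µm PET carrying a thin, anchored, dried collagen I film under the Matrigel.

Why the difference? Possibly the film gives a softer surface and distributes nutrients between pores, or possibly anchored collagen holds cells better regardless of pore size. You can choose a support without resolving this.

Prepare collagen-film inserts alongside your usual ones. Do not omit the film, as cells on 8 µm PET will not become confluent without it. Keep growth factors in the medium and include bacteria-free controls on each support. Because the benefit is not established across donors, take both sets through the anaerobic switch and 24 hours with your strains.

Measure live-cell coverage over the full membrane, since a few healthy survivors can give a deceptively low dead fraction. Run the screen on the support that retains its monolayer.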